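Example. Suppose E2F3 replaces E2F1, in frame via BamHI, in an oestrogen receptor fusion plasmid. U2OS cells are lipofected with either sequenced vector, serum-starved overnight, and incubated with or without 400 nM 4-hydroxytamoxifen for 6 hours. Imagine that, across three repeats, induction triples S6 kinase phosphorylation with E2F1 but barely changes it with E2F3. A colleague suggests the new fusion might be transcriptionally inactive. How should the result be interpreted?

A negative result from a new construct invites the question of whether the construct works. For inactivity to explain this one, the E2F3 fusion would have to be poorly expressed, misfolded or unresponsive to ligand. Sequencing removes the commonest causes, namely a frameshift, a reversed insert or a point mutation. The receptor domain is a portable switch, and E2F3 shares the modular organisation of E2F1, with related DNA-binding, dimerisation and transactivation domains. The same vector and tag work with E2F1 in these cells, and the two residues encoded by a BamHI site are unlikely to disturb folding. Sequencing does not prove activity, but nothing here particularly predicts a dead protein.

A second concern is unequal delivery or expression, because untransfected cells dilute the signal in a lysate. A threefold response is a 200% rise, so reducing it to roughly 20% would require about a tenfold shortfall, assuming a proportional response. Similar plasmids with the same promoter, lipofected in three repeats, are unlikely to differ that much in delivery. Protein stability could differ, although a modest difference would be expected to weaken the response without erasing it.

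Nor is the contrast biologically suspicious. The activating E2Fs share many cell-cycle targets but differ in their protein partners and other outputs, so E2F3 need not reproduce every effect of E2F1.

The likeliest interpretation is a real difference: under these conditions, E2F1 stimulates S6 kinase phosphorylation, a readout of mTORC1, much more effectively than E2F3. The colleague's explanation is possible but less likely. Before the difference is presented as established, a blot for the shared tag and induction of a common target such as cyclin E should confirm comparable expression and activity. The conclusion applies to 6 hours in starved U2OS cells and does not exclude a slower effect of E2F3.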